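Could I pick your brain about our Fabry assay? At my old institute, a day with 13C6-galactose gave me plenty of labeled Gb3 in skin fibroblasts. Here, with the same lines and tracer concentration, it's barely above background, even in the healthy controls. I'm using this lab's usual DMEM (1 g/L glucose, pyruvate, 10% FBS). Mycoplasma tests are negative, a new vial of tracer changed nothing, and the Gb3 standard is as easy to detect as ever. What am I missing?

The likeliest culprit is too little glucose in your DMEM. At 1 g/L (5.6 mM), fibroblasts can put much less galactose label into glycosphingolipids than at 4.5 g/L (25 mM). They use galactose poorly as fuel and need glucose for energy and ceramide, so restricting it probably costs more in synthesis than it saves in tracer dilution. Check which DMEM your old institute used.

I'd label in fresh 4.5 g/L DMEM with 10% FBS, 2 to 4 mM glutamine, 1 mM pyruvate and your usual tracer concentration (2.5 mM works), with no starvation step.

The size of the effect is uncertain, so label one healthy line for 24 hours in duplicate in your current medium, the new medium, and your current medium topped up to 25 mM glucose. Include a well without tracer for background, and compare labeled Gb3 per mg protein as well as labeled fraction. If glucose alone restores labeling, you have your answer.

Monitor M+6, M+12 and M+18, because all three hexoses can label, even in high glucose. If the method here covers only M+6, a successful fix could look like another failure. Compare the transitions with your old ones too, since a good standard peak doesn't validate the labeled channels.

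If all three conditions stay low, look at endogenous Gb3 and labeled LacCer. Normal Gb3 with well-labeled LacCer suggests slow Gb3 synthesis, so try an earlier passage at about 70% confluence and label for 48 to 72 hours. If endogenous Gb3 is weak too, check cell input and compare standard spiked before and after extraction.

Once it works, record the DMEM formulation, reserve that serum lot and re-establish your control range before comparing Fabry lines, since the medium can change Gb3 turnover.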